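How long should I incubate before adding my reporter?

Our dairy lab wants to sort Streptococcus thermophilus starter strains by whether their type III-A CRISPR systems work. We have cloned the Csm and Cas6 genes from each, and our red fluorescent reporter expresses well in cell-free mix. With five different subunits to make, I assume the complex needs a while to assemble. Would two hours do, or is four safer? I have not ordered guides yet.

Start with no wait at all. Letting the complex assemble first improves repression by Cascade, but with Csm it can remove repression you would otherwise see. You could end up rejecting good strains because of your pipetting schedule.

Add 1 nM effector-and-array plasmid and 0.5 nM reporter to the mix together, along with any polymerase plasmid and inducer. Read straight away for 16 hours at 29°C. Divide each targeting endpoint by its nontargeting endpoint after subtracting a mix-only blank from both, and do three independent runs.

When you order guides, choose several that pair near the beginning of the reporter mRNA, as a functional complex may fail to repress at a late site. Avoid target flanks complementary to the crRNA tag, and add a template-strand guide, which should give a ratio near one.

This advice has a narrow basis in another species, and the cause of the timing effect is unknown. To check it in yours, try a successful guide with and without the wait, giving each schedule its own nontargeting control. Meanwhile, label negative strains as unresolved.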